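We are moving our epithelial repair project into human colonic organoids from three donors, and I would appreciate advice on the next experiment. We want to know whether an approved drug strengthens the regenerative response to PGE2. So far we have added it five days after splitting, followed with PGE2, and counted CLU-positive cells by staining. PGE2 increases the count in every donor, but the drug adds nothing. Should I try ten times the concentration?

Test earlier addition before raising the dose. In mouse small intestinal organoids, YAP is spontaneously active for about three days after plating. A drug that maintains this activity without starting it can boost PGE2 on Day 1 and have no effect when added on Day 3. PGE2 itself remains effective, so your good control does not rule out a missed enhancer.

That knowledge comes from one compound, melatonin, at a high concentration, and the mechanism is inferred. Human colon may have a different window or none, so begin by measuring it.

1. Split each donor line as usual. Fix untreated wells daily through Day 5, your present dosing day, and score nuclear YAP.
2. Choose a start before the signal falls. If it follows the mouse pattern, add drug or vehicle on Day 1, keeping your current concentration.
3. After 24 hours, refresh with or without PGE2, and harvest 24 hours later. You can start from 500 nM PGE2, reducing it if the response saturates. Keep all four groups the same age so that they share the response to splitting.
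4. Run 500 µM melatonin alongside. It is only a tentative reference in human cells, and its failure would leave the assay's sensitivity unproven.
5. Score the CLU-positive percentage, since Sca1 has no direct human counterpart. Include a death stain, because organoids that bud less may simply be quiescent.
6. For each donor, compute (drug plus PGE2 − PGE2) − (drug − vehicle). Consistently positive values indicate a more than additive response.
7. Compare the early start with Day 5 addition, matching exposure lengths and measuring active YAP and its target genes.

Enhancement confined to the early start would suggest that the drug sustains existing activity. Until you have tested that, record your result as "no enhancement with Day 5 addition; earlier addition untested."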